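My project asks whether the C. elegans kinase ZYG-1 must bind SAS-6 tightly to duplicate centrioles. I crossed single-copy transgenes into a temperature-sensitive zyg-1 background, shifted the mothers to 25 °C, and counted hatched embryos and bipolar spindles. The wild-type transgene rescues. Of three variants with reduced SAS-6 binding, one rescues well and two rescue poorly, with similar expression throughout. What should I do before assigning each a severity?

First retest them in embryos lacking endogenous ZYG-1. The temperature-sensitive kinase may still be present at 25 °C and occupy binding partners, making a weak binder look worse than it is regardless of matched expression. ZYG-1 also dimerizes, so your good rescuer could be relying on mixed dimers.

Cross the same transgenes into a balanced deletion strain, or deplete the endogenous product with RNAi if your transgenes are recoded to resist it. Allow for maternal protein, and confirm its absence with a blot or stain that distinguishes it from the transgenic form. Add a partly impaired variant with normal binding if you have one.

Count hatching and spindles again at 25 °C, with a cooler set to expose heat sensitivity. Assign severity from these animals. If the weak binders alone recover at matched temperature, competition is likely, and reintroducing the temperature-sensitive protein should undo the recovery. If the good rescuer fails, its defect was masked.

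The evidence comes from microbes and is mixed, so compare both backgrounds before assuming either effect in worms.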